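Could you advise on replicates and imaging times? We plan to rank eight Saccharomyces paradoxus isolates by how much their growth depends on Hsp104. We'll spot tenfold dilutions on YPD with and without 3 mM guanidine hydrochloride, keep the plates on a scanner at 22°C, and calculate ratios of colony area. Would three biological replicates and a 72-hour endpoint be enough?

Both choices depend on what that ratio measures. You are equating the cost of one inhibitor, at an inherited dose, with the importance of one protein. If it hampers something else that growth needs, the ratio includes that loss, and replication only makes the wrong estimate more precise. Microscopists risk this with mirin, used to stop degradation of reversed DNA forks. It may also promote their formation, exaggerating how many were being destroyed.

Your ranking could similarly reflect general guanidine sensitivity. In S. cerevisiae, 3 mM is close to harmless at 30°C, yet at about 22°C it slows or blocks wild-type colonies, especially in diluted spots. I can only suspect this in your species, but at 72 hours you might have nothing to measure.

Before fixing the schedule, spot the isolates on 0, 0.5, 1, 2 and 3 mM, both on the scanner and at 30°C. Keep imaging well beyond three days. Move to the warmer condition if it suits your isolates and question. Otherwise, pick the highest dose giving reliable single colonies and check that it cures a prion reporter at 22°C. Set your endpoint and replication from that pilot, and call the result guanidine sensitivity unless HSP104 deletions reproduce it without drug.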